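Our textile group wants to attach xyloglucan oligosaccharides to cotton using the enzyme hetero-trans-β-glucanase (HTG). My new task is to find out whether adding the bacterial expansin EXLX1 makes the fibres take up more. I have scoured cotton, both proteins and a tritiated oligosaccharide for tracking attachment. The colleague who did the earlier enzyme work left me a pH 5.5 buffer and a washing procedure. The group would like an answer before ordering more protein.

I should begin at pH 4.5 and keep bovine serum albumin (BSA) in all the cotton samples. The inherited buffer suits HTG alone, but at that optimum expansin makes hardly any detectable difference. On cellulose its benefit tends to be largest at 4.5, with a smaller benefit around 6 to 6.8. Little work backs this up, so I cannot assume our fibres will follow suit.

That means three samples with expansin and three without at each of pH 4.5, 5.5, 6 and 6.8, measured after mixing, plus inactive-enzyme blanks. I will subtract the blanks, divide treated counts by untreated counts, and carry forward whichever pH repeatedly gives the best ratio with a solid signal. I will report absolute incorporation too, since the biggest fold gain need not give the most heavily modified cotton.

The BSA, at 0.33 mg/ml, protects the purchasing decision. HTG seems to become trapped on bare cellulose, and any cheap protein might relieve that. If expansin still helps when I pile in extra BSA, it is contributing something of its own.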